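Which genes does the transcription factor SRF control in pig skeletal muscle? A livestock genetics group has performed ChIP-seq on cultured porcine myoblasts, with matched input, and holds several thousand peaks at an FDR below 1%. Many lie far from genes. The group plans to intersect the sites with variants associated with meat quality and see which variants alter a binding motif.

Before intersecting variants, restrict the list to peaks in DNase-sensitive chromatin, mapped in pig myoblasts or closely related cells.

To see why, divide the calls into T real sites and F spurious enrichments. Input never undergoes immunoprecipitation, so biases from that step can be highly significant, and F can greatly exceed 1% of calls. Let a and b be the accessible fractions of real and spurious sites. The odds that a call is real are then Ta/(Fb) in open chromatin and T(1 − a)/[F(1 − b)] in closed chromatin. For a factor that needs accessible DNA, a approaches one, so the second odds collapse. Closed calls can nevertheless make up a quarter or more of the list. Since promoters are usually open, these calls mostly masquerade as enhancers.

The procedure follows from this. After ordinary artifact removal, reduce each peak to its strongest 250 bp, require direct overlap with the map, and file the remainder separately. Use one rule for every factor compared. ATAC-seq can probably stand in for DNase.

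Next, test the premises. Overlap should greatly exceed that of 1,000 size-matched random sets sampled from input read positions. Count promoter losses (centers within 500 bp of a transcription start) apart from distal losses, and question the antibody or map if losses are severe. In two independent ChIPs, assay 10 to 15 randomly selected regions apiece from retained peaks, excluded peaks and peakless open DNA by qPCR. Binding means that target ChIP/input is at least twice the mean ChIP/input of two negative regions. Only the retained class should pass regularly. Excluded peaks should also be poorer in motifs, active marks and partner binding. Otherwise, revisit the map or filter. Finally, find motifs separately in promoter and distal sites.

The argument fails for pioneers, heterochromatin proteins and chromatin remodeled relative to the map. Some true sites will go, and antibody cross-reactivity remains possible. Experimental support is limited, and deep, replicate-filtered data may gain less, which your qPCR will help reveal.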